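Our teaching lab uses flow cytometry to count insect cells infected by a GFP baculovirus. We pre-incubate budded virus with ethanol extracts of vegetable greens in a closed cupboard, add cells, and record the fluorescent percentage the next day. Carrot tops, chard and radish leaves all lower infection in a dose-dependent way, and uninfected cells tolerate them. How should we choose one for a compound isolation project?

Choose the one that most clearly outperforms its own pheophorbide A content. Budded baculovirus has an envelope, and this widespread product of chlorophyll breakdown can account for an extract's whole effect on enveloped viruses, even at trace levels with dark incubation. The lowest GFP count might merely identify the most pigment.

Its importance has varied among labs, so test your system first. Run pure pheophorbide A through the same cupboard incubation and cytometry three independent times, sampling the steep region densely. Define protection as the fractional drop in GFP-positive cells relative to solvent controls. Fit the midpoint EC50 and slope h in P(c) = c^h / (EC50^h + c^h).

Next, assay each extract against an authentic standard by HPLC at 650 nm. Calculate excess = observed protection − P(dose × pigment mass fraction) at the lowest strongly protective, non-toxic dose. Dilute further if the prediction is almost complete protection.

Require over 80% protection and an excess larger than cytometry and curve uncertainty can explain. Repeat the calculation during isolation, because the pigment collects in particular fractions.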